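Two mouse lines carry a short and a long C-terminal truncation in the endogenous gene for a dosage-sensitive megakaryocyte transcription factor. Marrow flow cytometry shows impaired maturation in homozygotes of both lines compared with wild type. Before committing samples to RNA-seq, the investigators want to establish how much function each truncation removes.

Begin with what sets protein abundance. At steady state, P = ns/k, where n is the number of expressing copies, s is synthesis per copy and k is the decay constant. Comparing homozygotes with wild type fixes only n. If a truncation weakens self-repression, s rises, and P may double or triple. Maturation then reflects weaker molecules partly offset by greater numbers, and the offset can differ between the lines.

Breeding can change n. Mate each line's heterozygotes to null heterozygotes at the outset to obtain Δ/−, while continuing to produce Δ/Δ. Residual feedback means that one copy need not give exactly half the protein, so P must be measured.

Intracellular fluorescence from a retained epitope is background plus a signal proportional to P. Subtracting the null and dividing gives R = (mutant − null)/(wild type − null), using geometric means from stage-matched cells.

For each truncation, phenotype both genotypes and make the one with R nearest one the main comparison against wild type. Include +/− to control for undershooting. The feedback explanation is inferred from a single factor, so measure each allele separately.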